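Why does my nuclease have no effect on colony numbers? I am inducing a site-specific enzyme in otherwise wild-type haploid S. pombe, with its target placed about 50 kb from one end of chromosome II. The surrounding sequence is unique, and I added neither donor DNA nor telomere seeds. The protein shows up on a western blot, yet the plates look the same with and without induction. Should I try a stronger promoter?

Normal plating can arise when cut cells discard a nonessential chromosome tip. Degradation runs inward, sometimes about 20 kb, until a repeat recombines with a copy elsewhere and supplies a new end. Unique sequence at the cut does not prevent this, and stronger expression cannot recut a deleted target.

Test early cutting by quantitative PCR across the site, normalized to an uncut locus. Then move the target to lys1, confirm that cutting kills there, and score induced over uninduced colonies relative to a no-site control. Lower survival then means greater activity.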